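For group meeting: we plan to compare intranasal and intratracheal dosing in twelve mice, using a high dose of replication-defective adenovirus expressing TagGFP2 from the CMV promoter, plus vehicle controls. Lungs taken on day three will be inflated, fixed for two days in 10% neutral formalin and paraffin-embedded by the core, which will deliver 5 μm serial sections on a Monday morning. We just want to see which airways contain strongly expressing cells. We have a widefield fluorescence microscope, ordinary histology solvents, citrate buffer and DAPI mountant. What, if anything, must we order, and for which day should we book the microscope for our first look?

Our shopping list turns on whether TagGFP2 will still glow after the core has finished with it. Two days in formalin, followed by alcohols, xylene and hot wax, will cost us much of the fluorescence, which is why people usually stain paraffin sections with an antibody. However, the chromophore is covalently built into a sturdy barrel, crosslinking holds the protein in place, and molecules that remain folded can fluoresce once rehydrated. A high adenoviral dose with a CMV promoter should leave transduced cells packed with protein on day three. Since we only want the brightest cells, a small surviving fraction could well be enough, though results differ between labs, even with strong expression.

Lung background might hide that remainder, because elastin, red cells and formalin-fixed tissue all shine in the green channel. But we are looking for filled epithelial cells beside negative neighbours, which look quite different from fibres and blood, and our vehicle lungs will show the background at the same exposure. Losing weak cells would matter for measuring total transduction, but matters little for mapping strong expression in identically processed lungs.

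Having citrate buffer on the shelf is no reason to use it. Heat retrieval exposes epitopes for antibodies, and boiling risks denaturing the fluorescent protein we still have. Without retrieval or antibody incubations, the timing is short. Dewaxing, rehydrating through graded alcohols to water and coverslipping in our DAPI mountant should take an hour or two, so slides arriving in the morning can be ready after lunch.

We will therefore order nothing and book the microscope for Monday afternoon, looking directly at TagGFP2 alongside the vehicle controls. We think visible strong cells are more likely than not, although harsh processing remains a real risk. Our one precaution is to leave the adjacent serial sections in wax. If the first slides show nothing above background, those can wait for an antibody that recognises TagGFP2, and we will have lost a few days without needing any more mice.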